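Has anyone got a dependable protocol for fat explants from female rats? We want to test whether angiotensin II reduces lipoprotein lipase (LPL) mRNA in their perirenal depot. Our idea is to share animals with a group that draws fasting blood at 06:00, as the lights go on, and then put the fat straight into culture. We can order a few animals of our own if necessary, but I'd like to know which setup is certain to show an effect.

Order your own, keep them fed, and collect at 12:00. In young adult males, perirenal explants show LPL mRNA suppression when taken from fed animals 6 or 12 hours after lights-on. Fat taken at lights-on, at mid-dark or after a 12-hour fast shows no detectable response. Your shared animals would combine two conditions that can hide the effect.

Is the change certain to work? No. The pattern isn't established in females, so fed, six-hour collection is simply the best first attempt. Females could respond differently even under those conditions.

Divide each animal's perirenal fat between vehicle and 1 µM angiotensin II for 12–24 hours, with equal preculture throughout. I would also run a few fed males at the same hour. If their fat responds and the females' doesn't, you know the assay works, although you haven't ruled out a female response at other times. If neither responds, examine food access, depot, peptide and explant health before blaming the hormone. Start with fed females at noon and males alongside.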